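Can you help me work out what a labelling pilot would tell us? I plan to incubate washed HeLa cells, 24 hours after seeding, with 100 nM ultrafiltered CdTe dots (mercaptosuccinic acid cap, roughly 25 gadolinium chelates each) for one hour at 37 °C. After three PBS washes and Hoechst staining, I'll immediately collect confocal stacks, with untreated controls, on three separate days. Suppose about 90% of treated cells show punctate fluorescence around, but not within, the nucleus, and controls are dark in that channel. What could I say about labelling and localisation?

The dots contain two potentially toxic metals, so it is worth asking whether injury could create the pattern. Your dose carries about 2.5 µM gadolinium, which is low and chelated. Total cadmium is roughly tens of micromolar, depending on particle size, but nearly all of it is within the crystals, and ultrafiltration removes most dissolved metal. A substantial fraction would have to dissolve and damage the cells within one hour to distort your images. That is unlikely, although toxicity could matter over longer periods.

The cap and washes also affect where the dots end up. Mercaptosuccinic acid keeps them dispersed by charge, which salts screen, so some may cluster and remain on the membrane or glass after PBS washing. Such deposits would follow the cell outline or appear between cells. They would hardly gather around the nucleus in nine cells out of ten, and orthogonal views of your stacks will show whether the puncta lie within the thick part of the cell. An hour at 37 °C is enough for endocytosis and transport to that region.

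Hoechst has a broad emission tail and can photoconvert to greener forms under ultraviolet light. However, that signal would be nuclear and would also appear in identically stained controls. Your extranuclear puncta and dark controls argue against both this and ordinary autofluorescence.

You could therefore say that one hour at 100 nM reproducibly labels about 90% of HeLa cells, with a punctate, perinuclear distribution consistent with endocytic uptake and no detectable nuclear entry. Endosomes and lysosomes are the likeliest location, though naming the compartment would require colocalisation with a marker such as EEA1 or LAMP1. The pilot would establish efficient fluorescent labelling, leaving longer-term viability, retention and MRI contrast for their own measurements.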